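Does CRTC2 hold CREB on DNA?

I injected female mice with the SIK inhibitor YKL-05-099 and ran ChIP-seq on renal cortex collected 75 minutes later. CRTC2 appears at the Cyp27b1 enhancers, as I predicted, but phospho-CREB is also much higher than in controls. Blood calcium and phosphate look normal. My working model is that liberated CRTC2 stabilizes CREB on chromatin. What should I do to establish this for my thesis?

First find out whether your injection raised parathyroid hormone (PTH). PTH activates protein kinase A, which phosphorylates CREB and also inhibits SIKs, freeing CRTC2. On paper your drug enters below CREB phosphorylation. In a mouse, however, it can raise circulating PTH, and enhancer phospho-CREB can climb severalfold, about as much as with a hormone injection. Normal minerals do not exclude this.

1. Collect serum from about 30 minutes to 24 hours, including one hour, your 75-minute harvest and three hours. Assay PTH and the suppressor FGF23, which may rise and blunt later Cyp27b1 expression. Not every lab sees an acute PTH increase with SIK inhibitors, so your own curve matters most.

2. Run YKL-05-099 beside PTH, matched vehicles and a structurally unrelated inhibitor. SK-124 is a good candidate because it can recruit CRTC2 without raising PTH, but verify that at your dose.

3. Give each treatment its own time course. Start near 30 minutes for PTH, whose phospho-CREB signal at these enhancers can be gone within an hour. For inhibitors, start near one hour for chromatin and three to six hours for mRNA.

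4. Pull down CRTC2 to report SIK inhibition and phospho-CREB to report upstream signaling. For each enhancer, fold change equals treated normalized read density divided by vehicle normalized read density. Look at raw counts too, as tiny denominators exaggerate changes.

5. Consider anything both inhibitors do probably on-target. Consider phospho-CREB probably indirect if it rises only with PTH and the PTH-raising compound. Trust a negative SK-124 result only if CRTC2 was recruited.

6. Block PTH or its receptor and dose again. Hormonal effects should disappear while direct recruitment remains.

Until that last step, the attribution is correlational, and potency or off-target differences remain possible. The drug also need not copy everything PTH does, such as recruiting CBP, and fold changes will not necessarily carry to other doses or loci.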